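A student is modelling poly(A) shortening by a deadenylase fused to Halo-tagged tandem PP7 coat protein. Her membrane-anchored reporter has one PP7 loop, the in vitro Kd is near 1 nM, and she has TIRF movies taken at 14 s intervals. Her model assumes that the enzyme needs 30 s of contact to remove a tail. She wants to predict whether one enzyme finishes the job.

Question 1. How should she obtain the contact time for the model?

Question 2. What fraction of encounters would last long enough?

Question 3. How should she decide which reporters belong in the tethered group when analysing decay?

Answer 1. She should measure contact time afresh with sub-second frames. The coat protein generally holds a single loop for just seconds in cells, after which other molecules bind. Using the Kd, or linking spots in her existing movies, would credit one enzyme with the time spent by many.

She should use about 1 nM Halo ligand and 100 ms exposures, starting about 0.3 s apart and keeping the interval at or below a tenth of the mean dwell, τ. She then divides traces into on and off states, bridging minimally, and fits the on-times with allowance for the detection limit and truncation. Before treating signal loss as release, she confirms that the RNA stays visible, that higher laser power scarcely changes τ, and that a roughly tenfold weaker loop reduces it.

Answer 2. For exponential dwell times, the fraction exceeding T is exp(−T/τ). Taking τ as 3.6 s gives exp(−30/3.6), or about one encounter in four thousand. Wrongly assuming a five-minute stay would give about nine in ten. With the short dwell, tail removal would almost always have to accumulate over several visits.

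The prediction is very sensitive to τ, and 3.6 s rests on one construct in one cell line. A deadenylase might make its own RNA contacts, so she must use the value for her fusion. Adding loops would not supply that value, since overlapping visits look like one long stay.

Answer 3. She should record separate movies with about 100 nM ligand, exposing protein for 500 ms and RNA for 300 ms every 2 s for 5 min. A reporter qualifies through any one colocalisation of at least 8 s. She should use cells with more than 15 mRNAs and include a control without loops. Demanding continuous signal would exclude working reporters, although very rapid decay could also remove some before they qualify. A positive call shows recruitment without giving total contact time, and the 8 s cutoff must stay out of the fit in Answer 1, because it would discard most encounters.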